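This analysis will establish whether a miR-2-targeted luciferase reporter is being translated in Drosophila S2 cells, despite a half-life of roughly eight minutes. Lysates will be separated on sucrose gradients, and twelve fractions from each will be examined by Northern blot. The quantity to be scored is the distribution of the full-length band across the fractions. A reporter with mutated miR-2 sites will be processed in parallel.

Transcription will be left running. A short actinomycin D treatment before emetine is useful when the target is an unstable reporter's ribosome-bound decay fragments, which are faint on S2 gradient blots with emetine alone. Here only the intact transcript is scored, and a shutoff would weaken the very band being measured.

Each culture will be split in two. One half will receive emetine, which holds elongating ribosomes in place. The other will receive harringtonine, which stalls newly initiating ribosomes while those already elongating run off. The absorbance traces must show polysomes preserved by emetine and depleted by harringtonine before the blots are interpreted.

For every gradient, we will divide the full-length signal in the polysome fractions by the full-length signal summed over all fractions. A reproducible shift toward lighter fractions with harringtonine will be read as evidence of active translation. Signal that stays heavy will not be counted as translated on the strength of its position alone. Both reporters will go through this standard two-drug comparison without pretreatment.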